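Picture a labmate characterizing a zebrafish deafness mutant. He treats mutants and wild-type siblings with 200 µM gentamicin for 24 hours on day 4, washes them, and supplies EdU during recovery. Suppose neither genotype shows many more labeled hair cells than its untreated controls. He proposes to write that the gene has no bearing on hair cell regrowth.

An assay that shows no response in wild types cannot clear the gene. EdU supplied only after this exposure can miss the regenerative increase while hair cells grow back. He should compare 24-hour pulses during and after gentamicin in treated and untreated wild types, chasing each for 48 hours, and label the mutants across whichever windows reveal an increase. Failing that, EdU given with the drug and chased for 48 hours is serviceable, though not established as superior. He should base his claim about regrowth on each genotype's gain in total hair cells since washout.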